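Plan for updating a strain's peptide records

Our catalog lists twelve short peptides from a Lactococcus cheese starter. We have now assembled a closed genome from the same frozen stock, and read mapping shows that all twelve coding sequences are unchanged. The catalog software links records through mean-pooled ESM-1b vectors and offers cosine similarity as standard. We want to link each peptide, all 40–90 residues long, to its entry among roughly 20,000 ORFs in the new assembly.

We will use the standard cosine search. That metric becomes a concern when the target is a highly divergent relative of the query and must outrank a whole genome of unrelated ORFs. It can then fail for every query, and Manhattan or Euclidean distance on unnormalized vectors is the better starting point. Even that advice rests on limited evidence, with mixed experience across labs, so any pipeline needs its own check.

Our targets have the same sequences as our queries. An identical sequence, processed identically, gives the same vector and a cosine of 1, apart from rounding. No competitor can exceed that score, however large the background.

1. Extract ORFs of 30–150 residues from all six frames and keep their coordinates. Retain alternative start sites so that the cataloged form of each peptide is included.
2. Embed the ORFs and the twelve full-length peptides with the same ESM-1b weights and layer. Average over residues, handling padding and special tokens in the same way for both sets.
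3. For each peptide q and ORF x, calculate cos θ = (q · x)/(‖q‖‖x‖), and sort from highest to lowest.
4. Check the pipeline by confirming that each top hit scores essentially 1 and that its amino acid sequence matches the catalog entry exactly.
5. If several ORFs tie, compare their sequences and flanking genes, and record every true copy.
6. If a peptide has no exact match, examine the start site, translation table and assembly at that locus. A different metric cannot recover an ORF that was never extracted.
7. Enter the confirmed contig, strand and coordinates in the catalog.

The report will cover the locations of these twelve peptides. It will make no claim about whether the strain also carries unknown, distant relatives.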